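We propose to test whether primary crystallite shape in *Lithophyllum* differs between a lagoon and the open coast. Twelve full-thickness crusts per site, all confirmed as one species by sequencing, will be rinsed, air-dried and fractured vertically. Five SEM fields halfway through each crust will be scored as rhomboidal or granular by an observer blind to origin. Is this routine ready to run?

Cryptic species would be the usual objection, but sequencing every crust takes care of that.

My concern is that the fields are placed by geometry in an anatomically layered object. If layers display a trait differently, such a rule can land repeatedly in one that obscures it, and neither replication nor blinding will expose the error.

Halfway through these crusts you will nearly always be in perithallus. Its primary crystallites can appear granular even when the same plant has regular plates elsewhere. Your scores would lean towards granules, and you might report that one or both populations fail to make plates that they do make.

Please revise the plan to score the hypothallus, which tends to show the shape best despite its age. Locate the cells lying on the substrate or, if those are damaged, prostrate cells growing over a buried conceptacle. Image the outermost wall layer between adjacent filaments, face-on, in several cells. Because laboratories have had mixed results with this tissue difference, begin by imaging both tissues in a few crusts from each site. If it applies here, basal rhomboids should accompany ragged grains higher up. Then compare the sites hypothallus against hypothallus.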